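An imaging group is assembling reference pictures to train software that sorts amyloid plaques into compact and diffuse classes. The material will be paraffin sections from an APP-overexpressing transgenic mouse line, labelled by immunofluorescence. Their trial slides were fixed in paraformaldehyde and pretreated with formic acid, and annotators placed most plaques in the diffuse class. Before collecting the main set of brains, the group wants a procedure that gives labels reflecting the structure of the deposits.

A plaque image records the peptide that was deposited, stayed in place during processing, and became accessible to antibody. Only the first of these is biology.

Accessibility requires retrieval. Formic acid exposes Aβ by loosening aggregates, and citrate autoclaving is a poor alternative that can leave Aβ42 barely visible. The acid must therefore stay, and preservation is the step to improve.

In APP knock-in mice, paraformaldehyde (PFA) followed by formic acid can yield diffuse outlines and smeared or missing Aβ38, although human plaques tolerate similar handling. Weak fixation of rapidly formed deposits is a plausible but unproven reason, and haze after citrate suggests that the acid is not the only factor. Bouin's or Davidson's fluid gives solid plaques. A "diffuse" label may thus describe the fixative.

Two hemispheres of one mouse share their biology, so consistent differences between differently fixed halves point to preparation. The procedure follows from this.

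1. Make Bouin's (saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid, 15:5:1) or Davidson's (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3). Keep picric acid wet, as it is explosive dry.
2. Perfuse a few mice with saline. Immediately place one hemisphere in the chosen fluid and the other in PFA for a day, beginning with twenty volumes at room temperature. Keep nucleic acid samples out of acidic fixative.
3. Allow an hour each in 70%, 80% and 90% ethanol, three absolute ethanol baths and three xylene baths. Embed, section at about 6 µm and dewax.
4. Retrieve for four minutes in 98% formic acid.
5. Label N-terminal Aβ, and co-label Aβ38 with Aβ42, which alone is too insensitive to fixation to expose the problem.
6. Compare edges and Aβ38 at matched settings, verifying cores with thioflavin S on adjacent sections spared the acid.

Support is qualitative and limited to two knock-in lines, so this pilot is essential in a transgenic. If the halves differ, train on the fixative that preserves solid plaques and discard the trial labels.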